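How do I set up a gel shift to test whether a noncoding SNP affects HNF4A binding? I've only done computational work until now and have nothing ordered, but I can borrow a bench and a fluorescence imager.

Compare the alleles side by side using fluorescent probes and purified protein.

1. Order 30-base oligos centred on each allele, 5′-labelled to suit your imager, plus unlabelled versions and complements. Include a known HNF4A site and a disrupted one as controls.
2. Buy HNF4A validated for DNA binding, an EMSA buffer kit with poly(dI-dC), and 6% native gels.
3. Anneal strands by cooling slowly from 95 °C.
4. Incubate 5 nM probe, 0 to 300 nM protein and 100 ng poly(dI-dC) in 20 µl for 20 minutes at room temperature.
5. Run in cold 0.5× TBE at 100 V for 45 minutes, loading with Orange G because blue dyes fluoresce.
6. Compare fractions bound across three experiments, checking specificity with 100-fold unlabelled competitor.

If the positive control won't shift, try HepG2 nuclear extract with an HNF4A antibody supershift.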